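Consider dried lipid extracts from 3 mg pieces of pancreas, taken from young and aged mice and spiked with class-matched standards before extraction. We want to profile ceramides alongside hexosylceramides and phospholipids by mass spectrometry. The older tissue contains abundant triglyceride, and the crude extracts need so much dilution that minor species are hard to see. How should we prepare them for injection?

A lipid shaken with hexane and methanol divides according to its relative solubility, and for ceramides that balance depends steeply on water. Let K be its methanol-to-hexane concentration ratio. With roughly two volumes of hexane per volume of methanol, the amounts are proportional to K and 2, so the retained share is f = K/(K + 2).

Phospholipids and hexosylceramides have large K and stay in methanol. Triglycerides have small K and mostly leave by 2% water. Ceramides lie between, where falling K matters greatly. Water lowers their K, probably by expelling dissolved hexane from the methanol. Relative to anhydrous methanol, expect roughly three quarters of their signal at 2% water and under half at the conventional 5%, without an evident chain-length trend.

Therefore, mix each extract with 2 mL of hexane and 1 mL of methanol containing precisely 2% water. Centrifuge, dry the lower layer, and reconstitute with less dilution. Relative signals do not establish absolute recovery, so measure response- and dilution-corrected amounts in methanol (M) and hexane (H), and calculate f = M/(M + H).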